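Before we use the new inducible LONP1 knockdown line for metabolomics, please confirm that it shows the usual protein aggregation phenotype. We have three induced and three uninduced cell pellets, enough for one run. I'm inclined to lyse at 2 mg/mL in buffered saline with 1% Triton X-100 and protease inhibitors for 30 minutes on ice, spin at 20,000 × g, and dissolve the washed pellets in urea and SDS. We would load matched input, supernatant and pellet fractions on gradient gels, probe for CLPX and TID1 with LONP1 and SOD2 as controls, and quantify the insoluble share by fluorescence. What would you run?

With only six pellets, my main concern is whether anything other than LONP1 loss could push CLPX and TID1 into the insoluble fraction. The induced cells have also seen the inducer, and if that is doxycycline, it could slow mitochondrial translation. Both markers are made in the cytosol and imported, though, so I doubt the drug alone would make them aggregate while sparing SOD2. It could matter much more for metabolite levels, but this run only asks whether the line shows an expected phenotype.

Induced cells may also have grown less, giving them more detergent per unit of protein, but lysing everything at 2 mg/mL removes that difference. Their altered mitochondria might resist extraction, or a bulkier pellet might trap more lysate. Either would bring soluble matrix protein down too, so SOD2 would expose the problem, and washing should limit the carryover.

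Losing a protease could simply raise the amount of CLPX or TID1, making the pellet band brighter without any change in solubility. Measuring the insoluble share handles that, and the inputs let me see whether supernatant and pellet add up. Urea with SDS should recover most aggregated material. LONP1 itself is best judged in the input, where depletion cannot be confused with movement between fractions. I am fairly confident that none of these risks could produce a convincing false positive unnoticed.

I will run the protocol as written on all six pellets together. If LONP1 is depleted and the insoluble shares of CLPX and TID1 rise across the induced replicates while SOD2 stays soluble, I will call the phenotype confirmed and move on to metabolomics.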